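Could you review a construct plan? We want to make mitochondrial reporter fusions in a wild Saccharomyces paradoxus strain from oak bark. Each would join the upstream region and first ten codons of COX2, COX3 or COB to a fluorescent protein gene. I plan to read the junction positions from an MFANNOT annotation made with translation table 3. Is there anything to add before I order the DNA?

Annotate under table 4 as well as table 3, and confirm all three starts before ordering. With table 3, MFANNOT can begin a budding yeast gene at an AUA upstream or downstream of the conserved AUG. Your supposed first ten codons could then lie in the leader or inside the gene. If, as seems likely, reading AUA as methionine is what admits these starts, table 4 should discourage them, since it reads AUA as isoleucine.

Run both settings on your strain and on the curated S. cerevisiae reference. Compare the core genes, exactly as called, with curated homologs. Look for AUA starts that give way to the conserved AUG under table 4, and count even a one-codon shift, as it moves your junction.

If that pattern appears, try designing from the table 4 coordinates. Predict the fusion proteins separately with table 3, so that CUN gives threonine and internal AUA gives methionine. Fix any leftover truncation or intron-related extension by hand.

Order each construct only when its start lines up with the curated one.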